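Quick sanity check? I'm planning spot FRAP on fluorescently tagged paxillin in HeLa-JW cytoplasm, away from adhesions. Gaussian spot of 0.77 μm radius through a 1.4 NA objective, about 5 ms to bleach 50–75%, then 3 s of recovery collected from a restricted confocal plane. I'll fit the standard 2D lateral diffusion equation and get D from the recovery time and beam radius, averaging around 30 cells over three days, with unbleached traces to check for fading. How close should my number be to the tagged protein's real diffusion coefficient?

Let's sketch what the model assumes: a flat sample and an instantaneous bleach. We have a 3D cytoplasm, so could axial refilling speed recovery? Our 0.77 μm waist is much wider than this objective's diffraction limit, giving a Rayleigh range of roughly 5 μm. We therefore bleach nearly a column through spread cytoplasm, leaving little axial gradient, and the 2D treatment is reasonable.

Next we check timing. For a plausible D of 3–10 μm²/s, w²/4D is about 50–15 ms. Some molecules move during our 5 ms pulse, widening the hole and lowering the fitted D, and averaging cells won't cancel that. However, the effect is roughly 5–20%. A severalfold error would need a pulse longer than the recovery time.

Finally, a 50–75% bleach makes the hole broader than the beam, but the standard Gaussian solution handles this if we include bleach depth.

So we should land within a few tens of percent of the real value, probably slightly low. We should sample every few milliseconds and use a measured beam radius, since a 10% radius error gives about 20% in D. Our number will be the tagged protein's effective cytoplasmic diffusion coefficient, including any complexes or transient binding.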